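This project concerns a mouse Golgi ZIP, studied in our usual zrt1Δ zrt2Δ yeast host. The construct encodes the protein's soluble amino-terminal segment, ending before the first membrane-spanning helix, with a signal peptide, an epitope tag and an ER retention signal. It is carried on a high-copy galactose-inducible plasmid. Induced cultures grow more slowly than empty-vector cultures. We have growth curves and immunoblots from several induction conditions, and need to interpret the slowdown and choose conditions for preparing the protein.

**Working interpretation.** We will treat the slowdown as an ordinary cost of expression. A different reading would be needed for an intact ER/Golgi ZIP, which can apparently inhibit even this host by releasing too much zinc into the cytosol. That situation calls for a rescue test with the cell-permeable chelator TPEN. Our construct ends before the membrane domain, so it has no pathway for carrying zinc out of an organelle. No chelator test is planned.

**Growth.** For each independent transformant, we will fit the natural logarithm of blank-corrected optical density against time during exponential growth. Each slope will be divided by that of the vector control in the same medium. Uninduced cultures will be checked for a defect that precedes expression.

**Yield.** We will quantify the intact tagged band within the blot's linear range, normalize it to total protein loaded, and multiply by the total protein recovered per volume of culture.

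**Decision.** We will adopt the condition giving the highest reproducible yield. If all conditions give poor growth, we will shorten induction or use a low-copy plasmid. The report will make no claim about transport.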